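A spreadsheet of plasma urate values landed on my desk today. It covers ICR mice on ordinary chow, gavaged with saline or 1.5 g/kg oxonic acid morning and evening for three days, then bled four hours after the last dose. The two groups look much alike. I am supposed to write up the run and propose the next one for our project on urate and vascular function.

Values like these can arise when enough uricase stays active to keep clearing urate, which seems to happen on this schedule. Scaling from injections won't give me a dependable dose. I'll pilot saline, inhibitor, inosine (1.5 g/kg per dose) and both, bleeding at one, two, four and eight hours. From both together, I expect only about 120 µM. Alternatively, a week of oral potassium oxonate alone at 250 mg/kg daily can work in Kunming mice, with kidney injury. Experience differs between labs, so I must check here.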